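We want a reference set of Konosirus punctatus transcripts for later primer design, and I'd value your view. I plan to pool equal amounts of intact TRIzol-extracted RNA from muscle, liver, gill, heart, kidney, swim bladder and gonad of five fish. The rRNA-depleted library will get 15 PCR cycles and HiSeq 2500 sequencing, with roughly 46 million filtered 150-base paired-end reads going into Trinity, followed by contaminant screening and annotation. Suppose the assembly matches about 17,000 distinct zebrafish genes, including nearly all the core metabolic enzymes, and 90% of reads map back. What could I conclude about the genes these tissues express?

You could conclude that these seven tissues together express homologues of about 17,000 zebrafish genes, including nearly all of core metabolism, and that you have a broad reference suitable for primer design.

Could that count mainly reflect how much you sequenced? As a rough estimate, a 2 kb transcript contributing ten reads per million would receive 460 reads, or more than 30-fold coverage, which is ample for assembly. Recovery becomes patchy at around one read per million. Your matches also already amount to about two-thirds of the zebrafish protein-coding genes, and 90% mapping shows that the assembly accounts for most of the reads. More sequencing would add rare transcripts and join some fragments, but it would not change the overall picture or undermine the genes you found.

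Since the RNA is pooled, the catalogue describes the tissues collectively, and a missing gene may still be expressed at a low level. You can go ahead and design primers from well-covered coding regions of the annotated transcripts.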